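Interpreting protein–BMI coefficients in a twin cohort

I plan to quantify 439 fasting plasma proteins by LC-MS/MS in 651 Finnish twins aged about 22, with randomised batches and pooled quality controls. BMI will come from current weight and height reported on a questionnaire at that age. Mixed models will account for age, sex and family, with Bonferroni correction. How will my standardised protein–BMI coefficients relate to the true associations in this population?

Your coefficients should be close to the true associations, with the same signs and slightly smaller magnitudes on average, subject to sampling error.

Questionnaire BMI could mislead if reporting errors rivalled the differences between people. In young adults, however, errors are roughly one BMI unit, against a standard deviation of roughly three to four, which would shrink standardised coefficients by only about 5%. Heavier people tend to underreport more, but this mostly compresses the scale while preserving rank, and standardisation removes most of that effect.

Randomised batches keep assay drift from tracking BMI, although noisily measured proteins will show somewhat more attenuation. Modelling family gives appropriate standard errors for twins.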